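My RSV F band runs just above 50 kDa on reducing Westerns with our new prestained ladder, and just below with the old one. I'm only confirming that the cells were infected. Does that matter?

No, that doesn't matter for confirming infection. On a reducing gel, cleaved RSV F separates into F1 and F2, and F1 runs at roughly 50 kDa, so both readings fit. The dyes on prestained markers alter their migration, and ladders commonly disagree by a few kDa.

As long as the band is present in infected cells and absent from a similarly loaded mock lane, you have your answer. Note which ladder you used, label the band as F1 at about 50 kDa, and carry on.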